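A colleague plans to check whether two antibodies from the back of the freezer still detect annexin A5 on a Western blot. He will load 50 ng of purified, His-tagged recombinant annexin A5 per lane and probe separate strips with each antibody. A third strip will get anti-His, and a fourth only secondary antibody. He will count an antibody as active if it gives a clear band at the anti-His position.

He should run the blot as planned. A band shared by two antibodies near a tagged standard can mislead when someone is identifying an endogenous protein in lysate, where other proteins may supply the signal. That job calls for a verified knockdown and antibodies against unrelated regions. His lanes contain only the purified target, and he is asking only about recognition, which a tagged protein tests perfectly well. If an antibody gives the expected band and the secondary-only strip is blank, he should mark that antibody as active.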